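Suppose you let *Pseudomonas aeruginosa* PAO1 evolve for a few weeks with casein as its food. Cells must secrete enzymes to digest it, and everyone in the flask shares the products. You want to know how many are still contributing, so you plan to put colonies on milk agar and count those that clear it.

That count can include cheaters. Mutants in rpoS clear milk perfectly well, yet struggle alone because they lack the aminopeptidase PaAP. When rare, they outgrow cooperators, which makes sense if they borrow that enzyme and save on everything RpoS switches on. They can reach roughly one cell in four.

So patch everything onto ammonium-free M9 with 0.5% N-acetyl-L-glutamate and 0.5% sodium pyruvate, including ancestral and rpoS null controls. After 24 hours at 37°C, treat scant or absent growth as presumptive RpoS loss, and strike those colonies from your cooperator tally.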